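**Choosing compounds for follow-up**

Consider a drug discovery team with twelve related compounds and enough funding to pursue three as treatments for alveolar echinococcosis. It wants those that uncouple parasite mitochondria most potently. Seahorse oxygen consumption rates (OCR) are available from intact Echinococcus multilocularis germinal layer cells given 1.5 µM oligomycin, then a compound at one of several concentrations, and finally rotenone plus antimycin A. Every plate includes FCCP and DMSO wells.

The shortlist depends above all on how the final readings are treated. Standard analysis labels them non-mitochondrial and subtracts them. Germinal layer cells, however, can be unresponsive to rotenone plus antimycin A while remaining responsive to uncouplers. Subtraction then produces tiny or negative denominators, and the ranking reflects that artifact. Accepting only responses that the inhibitors abolish could discard the best compounds.

Begin by comparing the inhibitors with vehicle on the parasite cells, using mammalian cells to prove the stocks active. This matters because only one laboratory has described the insensitivity, and its cause is unknown. If OCR falls to a definite plateau, correct as usual. If it stays level, set the final readings aside and proceed as follows.

1. Export the rates without the non-mitochondrial correction. Take each well's readings immediately before and after compound addition, and make sure that the first lies well above cell-free background.
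2. Calculate **relative increase = (OCR after − OCR before) / OCR before**. This describes the change in total oxygen use, whose mitochondrial share remains unknown.
3. Plot the increase against concentration, alongside the same plate's controls, for at least three independent experiments. FCCP, titrated from 0.05 to 1.6 µM, should peak near 0.4–0.5 µM. Extend any candidate's series that is still climbing.
4. Record both the height and the concentration of each peak. Two compounds can reach the same height although one requires several times the dose.
5. Confirm depolarization. Expose cells to candidates, starting at 10 µM, or to controls for one hour. Stain with 0.1 µM TMRE for 30 minutes, wash, and image about 30 aggregates per condition. Divide each aggregate's integrated fluorescence by its area.

Keep the compounds that both increase OCR and reduce fluorescence relative to DMSO. Among these, advance the three that reproducibly give a substantial rise at the lowest concentrations.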